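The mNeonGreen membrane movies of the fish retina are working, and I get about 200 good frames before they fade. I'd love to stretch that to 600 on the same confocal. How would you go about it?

I'd first cut the light per frame to about a third, since bleaching roughly follows total dose. Lower the laser, then win back signal by opening the pinhole to 1.5 to 2 Airy units, collecting roughly 505 to 580 nm if there's no red channel, and using your most sensitive detector. You'll lose some sectioning, so check that neighbouring membranes still separate.

Drop any unnecessary slices or averaging, and avoid pixels finer than you need, as 0.2 to 0.3 µm usually resolves cell outlines. A high numerical aperture water or silicone objective helps at depth, especially with the eye against the coverslip. Denoising afterwards can make dimmer frames usable, but measure intensities on the raw data.

If that falls short, put mStayGold on the same membrane anchor. It's monomeric, works with your current laser and is considerably more photostable. Start at your mNeonGreen power, since in day-old embryos it's only about as bright at 488 nm, despite its higher purified-protein brightness. mBaoJin and StayGold-E138D also bleach slowly, but tend to be dimmer and need more power. The gain depends on your stage and imaging conditions, so compare injected siblings before making a line. Match their starting signal, because equal power flatters a dim protein. If these movies already use injected mRNA, I'd start that cloning now.

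On your next run, compare the imaged eye with an unimaged sibling at the end. If both have faded, the label is being diluted or degraded, and you need a transgenic with sustained expression. Also check that divisions continue normally through frame 600, because light damage can precede visible bleaching.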